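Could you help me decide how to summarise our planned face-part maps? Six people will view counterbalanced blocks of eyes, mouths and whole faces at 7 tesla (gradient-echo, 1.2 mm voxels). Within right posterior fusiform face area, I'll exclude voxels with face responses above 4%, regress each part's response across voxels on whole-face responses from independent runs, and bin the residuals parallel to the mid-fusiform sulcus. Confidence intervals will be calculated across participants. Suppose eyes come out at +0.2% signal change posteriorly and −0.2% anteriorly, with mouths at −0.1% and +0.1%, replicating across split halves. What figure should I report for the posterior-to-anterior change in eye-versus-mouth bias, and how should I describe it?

Report a posterior-to-anterior change of −0.6 percentage points of signal change in the adjusted eye-minus-mouth contrast. Posteriorly, the contrast is +0.2 − (−0.1) = +0.3. Anteriorly, it is −0.2 − (+0.1) = −0.3. Anterior minus posterior is therefore −0.6.

You could write: "After adjustment for whole-face responses, relative preference shifted from eyes posteriorly to mouths anteriorly within right posterior fusiform face area. The eye-minus-mouth contrast fell from +0.3% to −0.3% signal change, a decrease of 0.6 percentage points (95% CI, lower to upper; n = 6), and the pattern replicated across split halves."

Calculate that difference of differences for each participant, then form the interval from the six values using a t distribution with five degrees of freedom. Show the individual values alongside the binned eye and mouth profiles.

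Whole faces contain eyes and mouths, so it is natural to ask whether the regression distorts the comparison. It subtracts a scaled copy of the same whole-face map from both parts, so the gradient in their difference changes only by the difference between the two slopes multiplied by the whole-face gradient. To manufacture your result, that term would have to be about 0.6 points and unrelated to real differences in voxel responsiveness. For scale, a slope difference of 0.1 and a whole-face gradient of one point would contribute only 0.1. Moreover, removing responses that scale with overall responsiveness is exactly what you want with gradient-echo data, where veins amplify all conditions. Independent runs also keep shared measurement noise out of the fit. The overlap is therefore no reason to change the summary.

Keep the words "adjusted" and "relative", because negative residuals mean a smaller response than the whole-face map predicts and do not indicate suppression below baseline.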